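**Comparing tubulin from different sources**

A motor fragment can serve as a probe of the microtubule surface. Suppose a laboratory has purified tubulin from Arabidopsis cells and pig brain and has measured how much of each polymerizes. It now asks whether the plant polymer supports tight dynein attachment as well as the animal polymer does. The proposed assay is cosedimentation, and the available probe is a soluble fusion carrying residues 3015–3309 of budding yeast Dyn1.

A dynein fragment's measured affinity reflects the register of its stalk helices as well as the polymer beneath it. Moving a boundary by four residues can change that register. The proposed probe behaves as the weak 89:82 form, so using it would compare the polymers in the wrong binding state.

A suitable probe dispenses with the stalk. Dyn1 3097–3220 is fused between 23 outgoing and 29 returning residues of the seryl-tRNA synthetase coiled coil, with no flexible linkers. It is expressed at 16 °C and purified at pH 8.0. Where the native stalk is wanted, a 3019–3309 fusion (85:82) serves, provided that K3077C and A3250C are cross-linked and conditions remain non-reducing.

The probe is pelleted across a range of excess polymer concentrations, T, and the data are fitted to fraction bound = Bmax × T/(Kd + T). On conventional microtubules, the graft should have a Kd near 1 µM, about ninefold tighter than 3015–3309. That gap rests on limited evidence and may not hold for plant tubulin, so both probes should be measured on both polymers.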